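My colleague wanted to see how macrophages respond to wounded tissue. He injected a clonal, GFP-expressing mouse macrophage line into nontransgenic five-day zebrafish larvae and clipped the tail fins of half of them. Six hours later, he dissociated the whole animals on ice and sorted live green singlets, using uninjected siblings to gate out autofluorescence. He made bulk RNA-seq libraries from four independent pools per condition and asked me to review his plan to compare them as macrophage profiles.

The hosts carry no transgene, so the only cells making GFP belong to the injected macrophage clone. Their identity was settled before they entered the fish.

Whole-larva sorts become misleading when GFP is driven by the fish's *mpeg1.1* promoter. That promoter is also active in metaphocytes, neutrophils, and dendritic-like and NK-like cells, even at five days. Those cells are truly green, and a bulk profile then needs separate evidence of which cells it contains. In this experiment they can transcribe their own *mpeg1.1* freely without producing any GFP. A second macrophage reporter would add nothing.

His gates are therefore appropriate, and uninjected siblings are the right background control. He should proceed with the normal analysis for a transplant between species. That means aligning to a combined mouse and zebrafish reference, retaining reads assigned unambiguously to mouse, checking library quality, and testing clipped against unclipped with each pool as one replicate. He can report the differences as the response of this macrophage line to a wounded host.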